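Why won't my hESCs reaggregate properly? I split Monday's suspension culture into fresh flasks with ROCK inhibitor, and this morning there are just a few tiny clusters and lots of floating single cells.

Most likely the cells were damaged during dissociation, especially if the aggregates were large or needed hard pipetting. Check viability and density now.

If most are dead, restart from aggregates under 300 µm, using 5 to 10 minutes of Accutase and gentle trituration. Seed cells above 90% viability with fresh 10 µM Y-27632, since a bad aliquot looks much the same.

If most are alive, suspect sparse seeding or fast stirring. Spin them down, reseed at about 0.5 million/mL with fresh inhibitor, and reduce the speed by about a quarter overnight.

Next time, put some into a static low-attachment well too. Clustering only there implicates flask agitation, while failure in both points to the cells or medium. If nothing forms by tomorrow, thaw a new vial.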